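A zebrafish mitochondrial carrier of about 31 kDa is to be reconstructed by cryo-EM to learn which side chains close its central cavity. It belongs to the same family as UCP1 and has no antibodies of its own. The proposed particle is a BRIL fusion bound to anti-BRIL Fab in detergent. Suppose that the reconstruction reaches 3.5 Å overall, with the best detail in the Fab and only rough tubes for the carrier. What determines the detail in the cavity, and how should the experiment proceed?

Most of the signal for alignment comes from BRIL and its Fab, while the question concerns the carrier. A map averages particles in the frame set by that alignment. If the carrier is displaced in this frame by a Gaussian error with standard deviation σ along each axis, its density is convolved with that Gaussian. Its amplitude at resolution d is then multiplied by

A = exp(−2π²σ²/d²).

For an illustrative σ of 1 Å, only about a fifth survives at 3.5 Å, however sharp the Fab is. Added mass therefore helps most when it is held rigidly.

In human MTCH2, a designed BRIL fusion gives clear BRIL and an unmodelable target, while a grafted UCP1 loop with an enlarged nanobody gives a buildable map. A firmer connection probably lowers σ, although the graft and binder might instead steady MTCH2 itself. For this carrier, treat grafting as a reasonable but unproven attempt.

1. Run target-masked local refinement on the BRIL data, since processing may recover detail. Continue below if the carrier stays blurred.
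2. Find a poorly conserved, mutation-tolerant loop matching UCP1 residues 198–218 in position and approximate length, and replace it with those residues.
3. Adapt the nanobody pMb65 to bind NabFab, an anti-nanobody Fab, by deleting its first three residues and introducing V5R, A17P, P27A, K89E, Q123K and Q126P.
4. Start from the MTCH2 conditions, solubilizing in 2% undecyl maltoside and purifying in 0.07%.
5. Incubate carrier, nanobody, NabFab and anti-Fab nanobody at a 1:1.5:2:2.5 molar ratio overnight at 4°C, then run size exclusion.
6. Check that the chimera transports and all four components coelute, and redesign the graft if either fails.
7. With both confirmed, freeze at 3.4–5.9 mg/ml and collect. Finish with global CTF refinement, reference-based motion correction, nonuniform refinement and carrier-masked local refinement, ahead of any further linker work.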